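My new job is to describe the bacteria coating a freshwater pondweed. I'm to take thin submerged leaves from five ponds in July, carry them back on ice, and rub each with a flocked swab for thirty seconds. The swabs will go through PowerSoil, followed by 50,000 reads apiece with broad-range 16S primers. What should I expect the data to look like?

The protocol assumes that touching only the outside of an organism collects only what is outside. Yet friction can open soft tissue, and if the contents register in the measurement, they compete with the coating I meant to sample.

These leaves are just a few cells thick, with chloroplasts right in the epidermis, and broad-range primers generally copy chloroplast 16S. I therefore suspect that I'll get far fewer than 50,000 bacterial reads. The pond with the flimsiest leaves might seem to have the fewest species. I can't put a size on this, because what I know comes from a few seaweeds.

In kelp and red algae, even frozen ones, washing bacteria off can give fewer chloroplast reads than swabbing, probably by sparing the host's surface. Bead-beating kits can also carry more chloroplast DNA through. That justifies a pilot before July.

I'll swab three batches of leaves and wash three matched batches. The wash will be two hours at 25 °C and 180 rpm in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover. After clearing at 300 × g for 15 minutes, I'll pellet the supernatant at 10,000 × g for 10. With all six extracted by bead-free GeneJET, the washes should show a smaller chloroplast fraction if I'm right, and I'll adopt washing if bacterial reads rise too.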